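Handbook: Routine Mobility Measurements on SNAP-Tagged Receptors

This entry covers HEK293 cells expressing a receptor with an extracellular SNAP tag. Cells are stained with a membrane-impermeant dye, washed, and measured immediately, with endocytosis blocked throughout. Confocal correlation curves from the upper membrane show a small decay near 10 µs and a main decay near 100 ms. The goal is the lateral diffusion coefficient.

1. Confirm which receptors carry label. Fluorescent protein fusions also light up internal membranes, whose millisecond diffusion can resemble blinking and needs a 3D term. Our dye reaches only surface receptors, so omit that term.
2. Fit the standard model, G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞. Start τT at 10 µs, because that decay is ordinary dye photophysics.
3. Inspect the weighted residuals to catch poor fits.
4. Report D = w₀²/(4τD), using today's lateral focal radius w₀ because alignment drifts.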